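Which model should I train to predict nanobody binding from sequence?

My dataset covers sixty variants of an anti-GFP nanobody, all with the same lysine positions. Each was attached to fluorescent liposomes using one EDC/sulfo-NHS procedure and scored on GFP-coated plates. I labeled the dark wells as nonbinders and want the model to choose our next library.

Signal from amine-coupled liposomes reflects attachment as well as binding, and conserving lysines does not hold attachment constant. Other substitutions probably change yield or orientation, so your model could learn to reject good binders that couple badly. The frequency of such errors is unknown, so fix the labels first. Remeasure the variants and parent through an identical BirA-biotinylated Avi-tag, placed away from the binding loops, at equal molar loading on one streptavidin liposome batch. Mark dark variants as unresolved until that assay, or BLI with free nanobody, confirms the loss.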